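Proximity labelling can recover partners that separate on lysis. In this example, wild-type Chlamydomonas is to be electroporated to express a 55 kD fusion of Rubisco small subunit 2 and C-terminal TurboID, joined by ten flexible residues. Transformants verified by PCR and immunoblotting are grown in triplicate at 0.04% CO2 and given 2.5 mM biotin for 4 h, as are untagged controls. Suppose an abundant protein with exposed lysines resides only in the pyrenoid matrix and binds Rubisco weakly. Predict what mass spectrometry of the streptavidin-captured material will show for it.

I first want to know where the ligase ends up. The tag adds about 35 kD, which could conceivably hinder import, assembly or entry into the pyrenoid. But a C-terminal tag leaves the N-terminal transit peptide free, chloroplast import handles unfolded chains, and the linker gives the ligase room on the holoenzyme surface. Rubisco, already about 550 kD, partitions into the matrix by binding EPYC1 through its small subunits. In a wild-type host, mixed holoenzymes retain plenty of native subunits for that. Exclusion would have to be nearly complete to hide an abundant matrix protein, which seems unlikely. The immunoblot doesn't prove localization, but a minor stromal pool would only add some stromal hits.

Next I ask what else the biotin does. At 2.5 mM, leftover medium could occupy the streptavidin: just 10 µL contains 25 nmol, enough to exceed the capacity of a typical small portion of magnetic beads. The usual thorough cell washes, with desalting of the lysate if needed, deal with this. The beads will also capture naturally biotinylated carboxylases and a little abundant protein nonspecifically, but those appear in untagged samples too.

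Then I consider lysis and the stringent washes. They will disperse the pyrenoid and break the weak association with Rubisco, but by then the protein carries its own covalent biotin. It has spent four hours with exposed lysines in a densely packed, mixing matrix containing the ligase, so it should have had ample opportunity to be labelled.

I expect its peptides to be readily detected and clearly enriched in the fusion samples over the untagged controls across the triplicates, alongside Rubisco and EPYC1. That enrichment reports proximity in the living cell and does not by itself establish direct binding or its strength.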